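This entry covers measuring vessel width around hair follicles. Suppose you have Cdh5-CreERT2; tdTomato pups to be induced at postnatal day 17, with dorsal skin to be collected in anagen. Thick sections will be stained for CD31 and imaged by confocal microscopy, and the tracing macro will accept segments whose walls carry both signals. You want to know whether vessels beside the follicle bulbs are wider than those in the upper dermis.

1. Acquire both channels as stacks, so that structures lying above one another remain distinct.

2. Run the macro with its existing selection rule. Red tubes can mislead when they are chosen by reporter, shape or VE-cadherin staining, since this driver also labels the perineurium, a tubular, VE-cadherin-positive covering around nerve bundles. Here every accepted segment also carries CD31, which perineurium lacks, so the traced structures are vessels.

3. Leave rejected segments out of the measurements. A red sleeve without CD31 does not qualify, however much it resembles a vessel.

4. Measure each accepted segment at right angles to its long axis, because an oblique line exaggerates width. Record whether it lies beside a bulb or in the upper dermis.

5. Average the widths for each region within each mouse, since segments from one animal are not independent replicates.

6. Compare the paired averages and report the result as vessel width. The driver works normally for imaging cells confirmed by CD31, so proceed with this line and this staining panel.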